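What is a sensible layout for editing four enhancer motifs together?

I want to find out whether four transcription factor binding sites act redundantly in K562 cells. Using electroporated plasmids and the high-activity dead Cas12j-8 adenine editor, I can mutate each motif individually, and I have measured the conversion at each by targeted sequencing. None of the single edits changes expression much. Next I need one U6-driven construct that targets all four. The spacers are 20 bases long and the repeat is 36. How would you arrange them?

Most people would begin by putting tRNAs between the guides, reasoning that Cas12j processes its array through RuvC and that the editor lacks this activity. The biochemistry holds in vitro, but it underestimates what happens in cells. With the engineered editor in HEK293T cells, three spacers separated by nothing except repeats can edit about as efficiently as lone guides, and a 3′ ribozyme does not appear necessary. Three tRNAs would nearly double your insert, possibly for no benefit.

Make your first construct U6, four consecutive repeat-spacer units and a terminator. Allow about 4 × 56 + 7 = 231 bases, plus cloning ends.

A fourth guide and a different cell line both go beyond the sparse evidence, so verify editing before interpreting expression. Electroporate the array, a four-plasmid mix and each guide separately, in replicate, without changing editor or total guide DNA. At every motif, divide the array's conversion by each control's conversion at the same base.

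Accept an array that keeps pace with the mix. If both trail the separate guides, investigate dose or editor competition. If just the array is weak, reasonable but unproven options are a new spacer order, a closing repeat or a 3′ ribozyme, followed by internal processing elements.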